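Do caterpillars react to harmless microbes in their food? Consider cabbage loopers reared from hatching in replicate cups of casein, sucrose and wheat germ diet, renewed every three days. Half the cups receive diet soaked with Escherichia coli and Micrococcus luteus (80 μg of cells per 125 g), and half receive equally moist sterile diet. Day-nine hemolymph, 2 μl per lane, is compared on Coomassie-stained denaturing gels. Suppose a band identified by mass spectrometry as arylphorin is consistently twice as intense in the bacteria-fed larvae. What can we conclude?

Each lane holds the same volume of hemolymph, and Coomassie staining is roughly proportional to protein mass, so a band twice as intense means about twice the concentration of circulating arylphorin. The difference recurs across cups of larvae matched for age, diet moisture and feeding schedule, which ties it to the added bacteria.

Arylphorin is a storage protein whose level responds to nutrition, so we might wonder whether the bacteria simply served as extra food. For that to work, they would have to add appreciably to what the diet supplies. But 80 μg in 125 g is only 0.64 parts per million. That much casein and wheat germ diet contains, at a rough estimate, five grams of protein, whereas the cells contribute a few tens of micrograms at most, about a hundred thousand times less. Wheat germ also supplies vitamins and minerals in amounts that dwarf those in the cells. Any bacteria that grow during the three days between renewals must build themselves from nutrients already in the cup. Extra nourishment is therefore not a credible explanation for doubling a major hemolymph protein.

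An amount that is trivial as food can still be ample as a signal. The same dose represents very roughly a million cells per gram, eaten continuously from hatching, and insects have sensitive receptors for bacterial cell wall components such as peptidoglycan.

We can conclude that the caterpillars do react to harmless bacteria in their food, and that the response extends beyond the gut, roughly doubling the arylphorin concentration in their hemolymph at day nine.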